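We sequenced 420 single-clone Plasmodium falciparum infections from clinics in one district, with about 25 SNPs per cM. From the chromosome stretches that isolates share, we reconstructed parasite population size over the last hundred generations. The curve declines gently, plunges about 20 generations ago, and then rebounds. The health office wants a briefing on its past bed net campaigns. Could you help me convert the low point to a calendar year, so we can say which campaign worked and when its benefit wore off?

Hold off on the date, because close relatives in your sample could be producing much of that plunge. In IBDNe, identity-by-descent (IBD) segments from ancestors less than 1.5 generations back can contribute to a dip near generation 20, even when called accurately.

Segments from g generations ago average 50/g cM, so it is tempting to suspect calls near 2.5 cM and raise the cutoff to 4 cM. But a dip's position need not reveal the age of its source. That cutoff keeps relatives' long segments while widening intervals or pulling older estimates down. I would proceed as follows.

1. Call segments with hmmIBD, keeping those of about 2 cM or longer. Other callers can miss short segments at your density. If you need one, grid-search its marker-density thresholds in simulations for low, balanced false positive and false negative rates.

2. Simulate a smooth decline with your sample size, recombination rate and marker density, saving the genealogies.

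3. Remove true segments younger than 1.5 generations, along with called segments overlapping them in the same genome pair. Run IBDNe on true and called segments, before and after removal. A dip that shrinks in the true set implicates relatives, while differences between the sets reveal calling error.

4. Your field segments have no known ages, so divide each pair's total IBD length by the genome's map length. Prune and rerun at several thresholds, such as 0.9, 0.5, 0.25 and 0.2. Clone removal alone leaves siblings, which often share a quarter to half.

5. Calibrate those thresholds in your simulations. Pruning is an unvalidated proxy, and overdoing it can inflate recent estimates.

Brief the office on the broad decline and flag the dip as a possible artifact. Even if it persists, dating a crash or recovery needs independent evidence, such as prevalence surveys. Relatives are only a partial explanation and results differ between labs, so check how much they matter in your own runs.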